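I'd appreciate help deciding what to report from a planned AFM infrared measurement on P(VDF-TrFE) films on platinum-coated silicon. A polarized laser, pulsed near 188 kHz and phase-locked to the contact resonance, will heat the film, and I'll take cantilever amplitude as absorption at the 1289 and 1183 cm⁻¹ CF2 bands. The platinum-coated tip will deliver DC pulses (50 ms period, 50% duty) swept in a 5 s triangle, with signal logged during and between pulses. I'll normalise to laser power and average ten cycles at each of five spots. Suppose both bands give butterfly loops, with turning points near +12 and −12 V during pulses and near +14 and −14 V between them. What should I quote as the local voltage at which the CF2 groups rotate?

Let's begin with why absorption would trace a butterfly. Fully up and fully down dipoles absorb equally, because absorption depends on the squared projection of the transition dipole onto the optical field. The signal changes as CF2 groups pass through intermediate orientations, so the turning points mark where that reoriented population is greatest.

We should ask whether the biased tip could draw such loops by itself. Electrostatic force can change contact stiffness and damping, and injected charge can add hysteresis. However, our voltage pulses repeat at 20 Hz, about four orders of magnitude below the detection frequency, so they provide almost no direct drive, and the phase lock follows resonance shifts. The cantilever also settles in roughly a fraction of a millisecond, against gaps of 25 ms. To explain everything, trapped charge would have to sustain a comparable amplitude change with the bias off and turn at nearly the same voltage in both polarities. That is less likely than switching in a known ferroelectric, although electrostatics could shift the loop measured during pulses somewhat.

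Our two bands provide a check on this. The symmetric stretch contributing at 1289 cm⁻¹ and the antisymmetric stretch at 1183 cm⁻¹ have perpendicular transition dipoles, so rotation should move them in opposite senses, whereas a mechanical gain change would scale them together.

Next we have the 2 V gap. Some dipoles that rotate under field relax when it is removed, so a lasting change reasonably takes a larger pulse. With 100 pulses per cycle, a sweep of, say, ±20 V has 0.8 V steps, so we shouldn't interpret the gap finely.

We should quote about ±12 V as the local voltage for CF2 rotation under applied field, and report ±14 V separately as the remanent switching voltage. Both are tip voltages for 25 ms pulses, to be given with the film thickness, voltage step and spread between spots.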